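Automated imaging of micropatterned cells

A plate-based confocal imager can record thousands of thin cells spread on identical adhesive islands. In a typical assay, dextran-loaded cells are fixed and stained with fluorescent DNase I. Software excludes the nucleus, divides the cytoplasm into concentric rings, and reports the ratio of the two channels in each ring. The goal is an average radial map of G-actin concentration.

Neither optical sectioning nor averaging removes DNase I bound to mitochondria and filament pointed ends. Reserve sister wells on every plate to measure it. Treat them live with 1% Triton X-100 in filament-stabilizing buffer for 3–5 minutes, rinse, fix, and process them with the rest.

Ring by ring, express their background-corrected DNase I mean as a fraction of the mean in ordinary wells. Ignore dextran, which extraction removes. Publish these fractions with the map, because rings with higher fractions are more inflated. Organelle-rich inner rings may be the worst affected, concealing enrichment at the edge.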